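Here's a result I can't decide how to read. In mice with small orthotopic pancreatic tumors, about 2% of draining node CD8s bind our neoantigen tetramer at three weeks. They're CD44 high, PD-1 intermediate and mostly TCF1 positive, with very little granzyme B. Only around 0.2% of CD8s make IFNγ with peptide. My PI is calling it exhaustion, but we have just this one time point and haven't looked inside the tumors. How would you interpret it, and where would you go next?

My best bet is that these cells are primed but stem-like, with little effector differentiation. They could be precursors of exhausted cells, but TCF1 with intermediate PD-1 argues against terminal exhaustion. Roughly one in ten making IFNγ could also reflect tolerant priming or a weak assay.

I'd next compare tumor, node and spleen at weeks one, three and five, staining for tetramer, TCF1, TOX, TIM-3, CD39 and granzyme B. Include peptide plus adjuvant vaccinated mice as a functional benchmark, and stain tetramer separately because restimulation downregulates TCR.

Early function that fades, with TOX-high, TIM-3-positive tetramer binders in the tumor, would support your PI. However, injection itself may prime early effectors, while small established tumors prime poorly. This varies by model, so check with late naive transgenic transfers if available. Poor function from the outset favors defective priming, which I'd test with anti-CD40 plus poly(I:C). If tumors yield too few T cells, pool them.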